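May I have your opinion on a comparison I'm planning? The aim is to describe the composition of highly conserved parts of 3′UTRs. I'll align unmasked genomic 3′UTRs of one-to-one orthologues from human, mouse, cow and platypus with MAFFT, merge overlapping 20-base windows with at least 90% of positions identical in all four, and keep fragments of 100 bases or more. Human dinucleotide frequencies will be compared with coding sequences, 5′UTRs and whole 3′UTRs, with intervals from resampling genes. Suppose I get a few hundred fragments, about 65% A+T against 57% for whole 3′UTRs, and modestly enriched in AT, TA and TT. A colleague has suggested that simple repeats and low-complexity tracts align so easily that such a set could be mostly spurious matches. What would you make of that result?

The colleague's concern has a real basis, since an aligner can pair unrelated poly(A), poly(T) or TA tracts, and the sequences are unmasked. For the set to be mostly spurious, however, such tracts would have to sustain about 90% identity over at least 100 bases, in all four species, within orthologous UTRs at hundreds of sites. Simple repeats change length and decay quickly, while the platypus lineage separated from the others very roughly 170 million years ago. Chance matches of 20 bases are plausible, but unbroken runs of them five times that long should be rare, provided gaps count as mismatches.

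The composition also argues against the suggestion. A set dominated by A/T repeats would be expected to have far more than 65% A+T and a striking excess of particular dinucleotides. A minority contribution is harder to exclude: roughly a fifth of the bases would have to be pure A/T tracts to lift 57% to 65%. Even that is a lot to pass through this filter, and marking low-complexity sequence in the finished fragments and recalculating would measure it directly.

A separate question is whether the dinucleotide enrichment says anything beyond base composition. With A and T about equally frequent, moving from 57% to 65% raises the expected frequency of each A/T dinucleotide from roughly 8.1% to 10.6%, or about 1.3-fold. Modest increases in AT, TA and TT could follow entirely from that, so observed-to-expected ratios are needed before claiming a specific dinucleotide preference.

The result is best read as a real set of deeply conserved 3′UTR segments that are moderately richer in A and T than 3′UTRs overall. A few fragments may contain repeats, but spurious alignment is unlikely to account for the set or its composition. The comparison can go ahead as planned.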